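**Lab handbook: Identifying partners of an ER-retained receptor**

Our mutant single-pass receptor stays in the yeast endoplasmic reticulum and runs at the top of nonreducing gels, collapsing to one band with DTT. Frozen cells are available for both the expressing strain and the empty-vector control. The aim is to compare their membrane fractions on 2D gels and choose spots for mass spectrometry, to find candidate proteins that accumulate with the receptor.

Partners trapped in aggregates yield spots only if those aggregates dissolve.

1. **Keep Triton X-100 out of lysis and wash buffers.** Although it cleans inclusion bodies well, it can make membrane-anchored aggregates larger and resistant to focusing buffer. Your candidates could be discarded with the receptor.
2. Preclear lysate at 800 × g for 5 minutes, because harder spins can remove aggregates.
3. Collect membranes at 16,000 × g for 45 minutes at 4°C. Avoid salt washes here, since they may strip large chaperones.
4. Per gram of wet cells, add 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Mix for an hour at room temperature. DTT is essential to break the disulfides.
5. Repeat the long spin at 20°C. Boil the residue in 4% SDS with DTT and blot equal proportions of both fractions, because this guidance rests on few proteins.
6. Once the receptor is mostly in the supernatant, add ampholytes to 0.5% and focus. Very basic partners may need non-equilibrium pH gradient electrophoresis.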